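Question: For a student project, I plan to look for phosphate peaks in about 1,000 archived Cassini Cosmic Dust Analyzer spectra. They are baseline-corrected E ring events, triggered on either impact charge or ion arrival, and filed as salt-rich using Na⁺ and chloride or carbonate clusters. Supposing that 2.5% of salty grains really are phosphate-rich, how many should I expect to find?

Best answer: Consider how a spectrum gets into that archive. It has to match a description of the standard specimen before you ever see it. Whenever that happens, real but odd specimens are liable to be turned away, and the collection looks more uniform than nature. Water laboratories meet this with Legionella: for unknown reasons, some genuine isolates fail both customary identity tests, so contamination is underreported.

Your odd specimens are the phosphate grains, which lack chloride and carbonate clusters and so depend on Na⁺ for admission. But if the arrival of Na⁺ is what starts the recording, that line is absent. The other salty grains get in on their clusters, while these apparently don't. Simple multiplication predicts 25, but you would probably find around nine, and might wrongly reject your 2.5%.

To avoid that nearly threefold shortfall, work only with impact-triggered spectra, identified from the metadata or the presence of the early lines. You should have roughly 360. Divide the phosphate count among them by that total, and give an exact binomial interval. The explanation hasn't been tested directly, so also crop those spectra just after Na⁺ and reclassify them. If it is right, the phosphate grains should fail while the others pass.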